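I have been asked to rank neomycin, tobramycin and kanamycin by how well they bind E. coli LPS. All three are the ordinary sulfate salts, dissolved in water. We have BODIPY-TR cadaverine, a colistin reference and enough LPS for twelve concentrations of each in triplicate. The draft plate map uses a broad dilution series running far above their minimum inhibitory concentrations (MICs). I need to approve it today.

Is there any reason to distrust the top wells? There would be with surfactant-like compounds, such as long-tailed monoamines. Their signal can fall from about twice the MIC, probably because they form mixed micelles with LPS that gather up the released probe and quench it. For those I would start at the MIC and work downward.

But these are unmodified aminoglycosides. They are very hydrophilic and have no fatty tail with which to form such micelles. Stopping at the MIC would gain me nothing and might cost me the upper part of each curve, so the broad series stays.

I will keep LPS, probe, buffer and incubation time constant and include the usual blanks. The response is 100 × (F − F0)/(Fref − F0), where F is the sample, F0 is LPS plus probe, and Fref is that mixture with excess colistin. Then I will inspect the curves, fit them and compare the molar concentrations giving half-maximal displacement, wherever a plateau is reached. I am approving the map as drawn.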